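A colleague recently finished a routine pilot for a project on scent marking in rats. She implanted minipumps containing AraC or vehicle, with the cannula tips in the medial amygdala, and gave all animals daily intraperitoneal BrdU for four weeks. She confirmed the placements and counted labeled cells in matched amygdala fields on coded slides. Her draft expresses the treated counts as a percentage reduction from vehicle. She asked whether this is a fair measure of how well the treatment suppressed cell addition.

Most people would begin by comparing the two group means, as she has, and here that is correct. The comparison becomes misleading when the drugs are infused into the lateral ventricle and the target lies well to the side. By that route they act mostly on periventricular progenitors, so the medial amygdala may be neither labeled nor depleted. Low counts or an absent drug effect could then reflect delivery alone.

Her cannulas end in the medial amygdala itself, and her label arrives through the blood. Neither compound has to travel outward from a ventricle, so that concern does not apply. Local infusion needs its own validation, and her pilot is the appropriate test. The vehicle animals also had cannulas, which matters because the injury itself can stimulate cell division.

She should go ahead with 100 × [1 − (mean AraC count ÷ mean vehicle count)], treating each rat as one observation and reporting the uncertainty. The result describes relative suppression in the sampled fields, since daily injections capture only some divisions. Her analysis can stand.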